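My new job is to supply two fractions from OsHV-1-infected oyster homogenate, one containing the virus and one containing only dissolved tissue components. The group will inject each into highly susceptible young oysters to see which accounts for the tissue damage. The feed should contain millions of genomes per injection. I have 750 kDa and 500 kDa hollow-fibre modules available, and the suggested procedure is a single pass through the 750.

These two fractions make very different demands on me. For the virus fraction I only need good recovery, and the 750 kDa module keeps about 95% of the genomes. The 500 would also serve, though I have no grounds to expect more from it.

For the soluble fraction I have to think about the other 5%. A twentyfold drop is 1.3 logs, which turns three million genomes into 150,000. Permeate like that kills susceptible oysters when injected. If I supplied it, the group could attribute viral damage to dissolved components.

I will send the 750 kDa permeate on through the 500 kDa module. Material treated that way shows no more than a faint qPCR signal and does not kill. Skipping straight to the 500 is tempting, but in the pair it faces feed that has already lost most of its virus, and I cannot infer that it would cope with the whole load.

Then I need to check my own modules with my own feed.

First, I will clarify the homogenate, filter it at 0.22 µm, and reserve some as the feed control.

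Second, I will run about 10 ml through both modules at full strength, since a weak feed would flatter the result.

Third, I will bring each retentate and the final permeate back to the starting volume, so that concentration does not distort the comparison.

Fourth, I will run qPCR on these and the feed, multiplying copies per µl by 100 to get each animal's dose.

Fifth, I will inject separately housed groups from the same susceptible stock with 100 µl of permeate, feed or seawater. Feed shows that the animals can succumb, and seawater shows what handling does.

Finally, I will follow survival and test the survivors by qPCR, since a living oyster can still be infected.

I will label the permeate infectious for now, and release it once the feed has killed while the permeate and seawater groups remain alive and uninfected.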